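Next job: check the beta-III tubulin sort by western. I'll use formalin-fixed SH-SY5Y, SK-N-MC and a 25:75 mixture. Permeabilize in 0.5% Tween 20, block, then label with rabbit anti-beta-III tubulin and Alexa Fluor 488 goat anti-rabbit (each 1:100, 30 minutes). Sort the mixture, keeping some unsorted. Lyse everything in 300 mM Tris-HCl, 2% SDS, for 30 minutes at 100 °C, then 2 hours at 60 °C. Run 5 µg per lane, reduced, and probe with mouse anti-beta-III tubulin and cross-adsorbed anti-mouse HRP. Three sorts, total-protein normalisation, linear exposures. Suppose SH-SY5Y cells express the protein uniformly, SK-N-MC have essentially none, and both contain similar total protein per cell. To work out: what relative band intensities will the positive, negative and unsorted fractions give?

I'm comparing equal protein loads, and the two lines have similar protein per cell, so the band should track the proportion of SH-SY5Y cells. What else differs between lanes? Positive cells carry much more sorting antibody, so any effect of that would not automatically cancel.

Could it mask the epitope? The antibodies were added after fixation and aren't cross-linked to their target. Boiling in 2% SDS followed by reduction will denature and release them, so appreciable masking is very unlikely.

Could it add signal? Rabbit and goat heavy chains run near 50 kDa, close to tubulin. However, I'm detecting a mouse primary with a cross-adsorbed anti-mouse secondary, so residual recognition should be tiny beside the signal from an abundant protein. Even a few million bound IgG molecules weigh only about a picogram, roughly 1% of a cell's protein, so they won't materially shift the loading either. A strip probed with secondary alone would confirm the lack of cross-reaction.

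I also wonder about incomplete reversal of the formalin cross-links. That could reduce the monomer band, but the tubulin in every lane comes from the same cell type, fixed and extracted alike, so this loss really should cancel.

Setting pure SH-SY5Y to 1, I expect about 1 for the positive fraction, 0.25 for the unsorted mixture and nearly zero for the negative fraction, like SK-N-MC. The positive band should be about four times the unsorted one, with imperfect sort purity lowering that slightly or leaving a faint band in the negative lane.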